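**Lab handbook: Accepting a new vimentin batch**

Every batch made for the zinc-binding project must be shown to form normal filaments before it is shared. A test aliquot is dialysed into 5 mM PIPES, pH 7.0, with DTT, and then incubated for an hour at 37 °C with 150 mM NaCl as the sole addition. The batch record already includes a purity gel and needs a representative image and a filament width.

Our usual check, negative-stain TEM, can overlook zinc-induced bundles, which are better assembled on glass and viewed unwashed with light. This aliquot receives only NaCl, so proceed normally.

1. Fix, adsorb, wash and stain the sample, because individual filaments remain on grids well.
2. Examine several grid squares by TEM, since coverage varies and light cannot resolve single filaments.
3. Accept batches showing abundant, long, smooth filaments about 10 nm wide, because these indicate normal assembly.
4. File an image and the mean width so that later batches can be compared.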